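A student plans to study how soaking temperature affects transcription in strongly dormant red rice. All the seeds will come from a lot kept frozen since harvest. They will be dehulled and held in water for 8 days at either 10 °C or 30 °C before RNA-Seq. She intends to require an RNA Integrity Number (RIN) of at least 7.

**When can that requirement eliminate a healthy treatment group?**

It can when seeds have been afterripened warm. In at least one red rice, 16 dry weeks at 30 °C leave imbibed seeds about two RIN units below dormant ones, despite full germination.

**Does either of her groups have that history?**

No. Both come from frozen dormant stock, which keeps a high RIN when imbibed. Her 30 °C treatment is only a soak.

**What should she do?**

She should keep her cutoff of 7 and re-extract any sample that misses it.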